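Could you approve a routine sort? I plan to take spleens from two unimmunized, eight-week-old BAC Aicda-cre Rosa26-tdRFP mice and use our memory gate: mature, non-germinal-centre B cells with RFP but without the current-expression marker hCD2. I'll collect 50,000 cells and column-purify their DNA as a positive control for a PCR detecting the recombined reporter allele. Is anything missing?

Your gate names a cell type from one label, and that goes wrong when a second population wears it. People counting innate lymphoid cells with a Rorc reporter, for example, can end up counting mostly T cells.

Something similar may well happen in your tube. Cre can act during B-cell development, and the naive descendants can outnumber memory cells in this gate. Labs get mixed results, so a claim about memory would call for checking transitional-cell labelling and adding independent markers.

For that mixture to mislead you, though, your answer would have to depend on cell identity. You need only a recombined allele, and a red naive cell has lost the same stop cassette as a red memory cell. Either supplies the right template. Run the sort and extract the DNA as planned.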